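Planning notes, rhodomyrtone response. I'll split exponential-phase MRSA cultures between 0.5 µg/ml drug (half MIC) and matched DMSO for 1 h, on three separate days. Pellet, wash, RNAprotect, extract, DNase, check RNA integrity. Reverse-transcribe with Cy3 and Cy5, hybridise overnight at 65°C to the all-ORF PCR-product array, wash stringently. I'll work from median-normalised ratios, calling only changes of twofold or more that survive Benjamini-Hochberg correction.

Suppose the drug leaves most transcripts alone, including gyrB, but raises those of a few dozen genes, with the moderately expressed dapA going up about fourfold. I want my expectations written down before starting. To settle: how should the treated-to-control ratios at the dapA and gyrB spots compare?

Only a few dozen of roughly 2,700 genes change, so the median is a sound baseline, and normalising to it removes the overall Cy3/Cy5 imbalance. Could residual dye bias or cross-hybridisation distort these two spots? Gene-specific dye effects are usually tens of percent, far short of fourfold, and moderate expression keeps dapA clear of both background and saturation. Any cross-hybridisation surviving stringent washes would mostly add unchanged signal to both channels, slightly compressing the rise.

I expect gyrB to give a ratio near 1 (log2 near 0) and dapA a ratio of roughly 3 to 4 (log2 approaching 2), clearly above both gyrB and the twofold cutoff.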